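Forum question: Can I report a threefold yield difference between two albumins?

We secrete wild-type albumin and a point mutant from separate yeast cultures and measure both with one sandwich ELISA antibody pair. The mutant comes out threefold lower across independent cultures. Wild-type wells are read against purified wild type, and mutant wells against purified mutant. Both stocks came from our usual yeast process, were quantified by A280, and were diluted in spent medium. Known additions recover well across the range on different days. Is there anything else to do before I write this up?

Best answer: Most people would multiply each reading by its dilution, average the cultures and take the ratio. For your experiment, that is correct.

The time to hesitate is when one variant's curve has been used to quantify another. An antibody pair can respond quite differently to two close relatives even though each antibody alone binds them equally. One possible reason is that being captured changes the site the detector needs. The resulting error can be as large as your difference, and neat replicates and linear dilutions will not reveal it.

You, however, read the mutant against purified mutant, made by the same process and quantified without antibodies. Any weakness in its detection affects standard and sample alike, so it cancels. The same goes for wild type, and your recoveries support both calibrations.

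Go ahead and use the wells within each curve's working range. Treat the independent cultures as your replicates, and give the yield ratio with a confidence interval. State in your methods which standard was used for each protein, and report the lower mutant yield.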